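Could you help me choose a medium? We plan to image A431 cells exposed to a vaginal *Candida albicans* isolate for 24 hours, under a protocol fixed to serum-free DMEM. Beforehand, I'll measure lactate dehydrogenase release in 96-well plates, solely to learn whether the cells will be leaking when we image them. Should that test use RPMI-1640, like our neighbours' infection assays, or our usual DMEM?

Giving a new strain an inherited condition always makes me pause, because an ill-suited setting hides what a candidate can do. An antibody that blocks a human cell-death protein after incubation on ice, for instance, can seem inactive against the slower-binding mouse version.

Likewise, most vaginal isolates form hyphae poorly in serum-free DMEM and can look harmless beside the reference strain. To compare their capacity for damage, you would use serum-free, phenol red-free RPMI-1640.

But you are asking only what happens under your imaging protocol. If DMEM restrains the fungus in the test, it will do so during imaging too, whereas RPMI could report damage that your cells would never suffer. Use DMEM, match the imaging dose and duration, and compare with uninfected wells on the same plate.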